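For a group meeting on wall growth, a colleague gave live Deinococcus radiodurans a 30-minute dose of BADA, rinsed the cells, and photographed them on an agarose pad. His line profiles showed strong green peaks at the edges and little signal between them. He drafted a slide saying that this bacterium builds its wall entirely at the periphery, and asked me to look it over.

Withdraw that conclusion and repeat the experiment with a membrane stain and a chase. This organism's septa grow yet take up essentially no visible BADA during such a pulse, so one green outline may even enclose two sisters. Use Nile Red to locate the partitions, and photograph freshly separated pairs immediately after washing and one generation later. Measure the original green wall and the red-only wall, which moves from the septum to the outside, ignoring newly formed septa. With the label remaining in place, an increase in either length shows expansion there. Expect both regions to contribute.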